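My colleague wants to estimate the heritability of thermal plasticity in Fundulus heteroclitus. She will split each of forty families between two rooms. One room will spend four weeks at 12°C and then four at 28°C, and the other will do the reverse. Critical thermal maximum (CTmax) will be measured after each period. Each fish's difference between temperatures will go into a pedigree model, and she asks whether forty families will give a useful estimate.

Half of her 12°C measurements come just four weeks after warm acclimation and a warm CTmax trial. Such fish read about 1°C higher than cold starters, perhaps because acclimation to cold is slow. The orders look alike at 28°C, so the second room will have systematically smaller differences. Splitting families evenly does not remove this. Left unmodelled, it adds schedule variance to the denominator of her heritability, however many families she rears.

She should settle the phenotype before the sample size. That means running about 15 spare fish through the second room's full schedule, cold-testing them on the same days as 15 matched fish left at 12°C, and calculating a confidence interval for the gap. Only an interval excluding a consequential gap would justify the present plan.

With this species and these temperatures, I expect a gap. A shared schedule seems her best prospect, so I recommend budgeting for every family to be tested after eight weeks cold and again after four weeks warm, with constant-temperature controls to track time and retesting.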